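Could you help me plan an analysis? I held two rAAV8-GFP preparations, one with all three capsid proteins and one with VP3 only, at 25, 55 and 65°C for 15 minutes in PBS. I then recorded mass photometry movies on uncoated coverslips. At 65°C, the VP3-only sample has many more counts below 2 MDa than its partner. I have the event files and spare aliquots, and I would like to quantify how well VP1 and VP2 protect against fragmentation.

Intact capsids that repeatedly touch and leave bare glass can give broad counts below 2 MDa. Above roughly 60°C, capsids containing VP1/VP2 stick and this background fades, while VP3-only capsids keep unbinding. Your apparent protection could therefore be adhesion. Neither a capsid-free blank nor the 25°C sample can correct for it.

1. Replot all six conditions with negative masses included.
2. In mirrored capsid windows, calculate U = unbinding/(binding + unbinding). Near 0.5 means reversible contact, and near zero means sticking.
3. Compare the spreads at 0 to 2 MDa and −2 to 0 MDa. If both follow U, suspect background, but do not subtract one from the other.
4. Because the mechanism is inferred, run sedimentation velocity at 230 and 260 nm. Report fragments only if material sediments more slowly than capsids.
5. Remeasure aliquots after nuclease treatment, since a peak around 0.7–1 MDa may be released genome.

If the empty fraction also rises, full capsids may simply be disappearing faster. Claim ejection only with verified empty-free starting material or an internal standard.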